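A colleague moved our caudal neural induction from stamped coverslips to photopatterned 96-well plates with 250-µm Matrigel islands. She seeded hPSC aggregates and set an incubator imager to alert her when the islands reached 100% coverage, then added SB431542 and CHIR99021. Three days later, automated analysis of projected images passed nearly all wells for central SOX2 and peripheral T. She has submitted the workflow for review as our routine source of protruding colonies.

Most people would first do as she did, standardizing on full coverage and accepting wells by their markers. However, that trigger favors domes, and the quality check cannot detect them. Domes usually carry the same SOX2/T pattern, and projection discards the height information.

The essential revision is the alert. Have the software divide cell-covered area by island area, and flag wells when most islands have reached about 0.5 while retaining uncovered matrix. Begin checking on the day after seeding. If the islands have closed by then, seed a new plate more sparsely. On the alert, add 10 µM SB431542 and 3 µM CHIR99021, and refresh daily for three days.

Add confocal side views to the acceptance test as well. A passing colony should have a confined elevation on a flat base, whereas a dome arches across the entire island.

No exact optimum is established, so she should assign columns to roughly 50%, 70%, 90% and complete coverage. Day-three protrusion frequency and height should determine the final setting.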